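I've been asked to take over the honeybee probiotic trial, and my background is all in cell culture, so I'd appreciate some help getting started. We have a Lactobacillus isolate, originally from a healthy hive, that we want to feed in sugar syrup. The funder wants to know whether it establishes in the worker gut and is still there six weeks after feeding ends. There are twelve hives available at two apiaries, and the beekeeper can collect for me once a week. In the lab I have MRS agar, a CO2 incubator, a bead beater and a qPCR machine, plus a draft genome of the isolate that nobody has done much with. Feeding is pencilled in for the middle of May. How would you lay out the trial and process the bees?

I'd randomize three hives to probiotic and three to plain syrup at each apiary, and track the isolate by strain-specific qPCR. Build that assay first, because bees already carry closely related lactobacilli.

1. Compare your genome with other bee lactobacilli and design primers against two unique regions. Check them on bees from all twelve hives before May, since your strain may already be present.
2. Feed about 10^7 CFU/mL in 500 mL of 1:1 syrup per hive, twice weekly for three weeks. Prepare it fresh and check survival by plating, as syrup stresses the cells. Use internal feeders and separate the groups to limit drift.
3. Collect 15 workers per hive from the same frame position twice before feeding, then weekly until six weeks afterward. Transport them on ice and freeze at -80°C.
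4. Dissect hindguts, bead beat and extract three pools of five per hive, including extraction blanks. Run a standard curve and report copies per gut.
5. At the final sampling, plate fresh guts on MRS with fructose and cysteine at 35°C in 5% CO2 for two to three days. Confirm colonies by PCR to show viability.

Analyze with hive as the replicate. Summer workers live only about six weeks, so late positives largely reflect spread to new bees. Paint-marking newly emerged workers after feeding ends tests that directly, and testing stored food reveals continued dosing.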